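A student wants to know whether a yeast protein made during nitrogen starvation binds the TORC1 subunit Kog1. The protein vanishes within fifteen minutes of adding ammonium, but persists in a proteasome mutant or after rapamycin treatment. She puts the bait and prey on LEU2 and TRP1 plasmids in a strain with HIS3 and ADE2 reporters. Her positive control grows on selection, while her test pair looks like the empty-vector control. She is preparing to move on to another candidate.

Question 1: Has she excluded binding, and would rapamycin plates settle the matter?

The answer to both is no. Her agar supplies the nutrients that trigger destruction of the prey, so there may be too little left to activate a reporter. Rapamycin protects it at a dose that arrests growth, yet growth is her readout. A dose that permits colonies may let degradation continue, and the drug also disturbs her bait's complex. She should block the proteasome itself, allowing even phosphorylated prey to build up.

Question 2: How should she repeat the experiment?

She should prepare synthetic dextrose agar as −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade, keeping the selections separate so that weak signals can show. She dissolves MG-132 in DMSO at 15 mM (7.1 mg/mL). Once the autoclaved agar cools to about 55°C, each liter receives 5 mL of stock and 0.3 mL of 10% SDS. This gives 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The detergent matters because ordinary yeast admits little drug without it.

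She also pours a matching set with only DMSO and SDS. On every plate she spots tenfold dilutions, starting at an OD600 of 1, of the test pair and of the bait with positive and negative control preys. She scores them after three days at 30°C.

Question 3: What can she conclude from the new plates?

She can call an interaction if the pair outgrows the negative control on the same selective plate while growing comparably on −Leu/−Trp. A signal that requires MG-132 suggests that degradation hid the binding, but it needs independent support, such as in vitro binding, because many proteins are stabilized. A negative counts only after an immunoblot shows that the prey level rose. The recipe has little testing behind it, so if controls grow poorly only with the drug, she should reduce the dose.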